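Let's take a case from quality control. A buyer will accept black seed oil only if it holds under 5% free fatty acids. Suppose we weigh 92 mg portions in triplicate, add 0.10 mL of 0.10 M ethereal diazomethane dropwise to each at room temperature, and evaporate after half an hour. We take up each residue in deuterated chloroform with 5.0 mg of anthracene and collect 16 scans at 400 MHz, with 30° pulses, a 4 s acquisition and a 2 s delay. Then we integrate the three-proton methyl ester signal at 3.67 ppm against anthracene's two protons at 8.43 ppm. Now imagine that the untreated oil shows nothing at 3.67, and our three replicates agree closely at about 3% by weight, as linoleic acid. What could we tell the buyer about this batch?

The methyl ester signal measures free acid only if all of that acid was methylated, so it is worth checking the amounts. Your 0.10 mL of 0.10 M diazomethane supplies 10 µmol, enough to esterify 2.8 mg of linoleic acid. In 92 mg of oil, that is 3.0% by weight, exactly what you found. An oil at the 5% limit would need about 16 µmol. Batches containing 4%, 10% or 20% would therefore all read about 3%, and the replicates would agree closely because each received the same dose. The clean untreated spectrum excludes pre-existing methyl esters, but says nothing about completeness.

Anthracene's slow relaxation could also bias the integral. With 30° pulses and 6 s between them, however, I would expect an overestimate of roughly a few percent of the reading, perhaps ten at most. That is too small to matter beside the reagent shortage.

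We can tell the buyer only that the batch contains at least roughly 3% free fatty acids and that compliance has not been established. The diazomethane was most likely exhausted, and the true value could be well above 5%. Repeat with about 10 mg of oil and 0.2 mL of reagent, which gives capacity for over 50% free acid, and scale down the anthracene. Confirm that more reagent does not raise the result, since the oil's own colour makes persistent yellow an unreliable sign of excess. Alternatively, determine the acid value by potentiometric titration before accepting or rejecting the batch.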